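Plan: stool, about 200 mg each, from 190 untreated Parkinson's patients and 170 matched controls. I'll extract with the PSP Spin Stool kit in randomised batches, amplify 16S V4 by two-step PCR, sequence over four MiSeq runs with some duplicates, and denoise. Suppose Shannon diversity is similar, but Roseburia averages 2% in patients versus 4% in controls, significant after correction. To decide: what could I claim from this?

Let's follow a Roseburia cell from the colon to the final percentage. First it has to reach the stool, so we are sampling shed luminal bacteria and leaving much of the mucosal community behind. Transit time affects that mixture, and constipation is common even in untreated Parkinson's. It could plausibly account for part of a twofold difference, as could diet. That would leave the difference real but change its explanation, so we should adjust for bowel habit and diet if they were recorded. Dopaminergic medication cannot explain it in untreated patients.

Next the cell must break open, and its DNA must survive purification and amplify. Tough cells can stay behind in the pellet, while primer matching and 16S copy number weight taxa unequally. These biases could move the absolute percentages, but to manufacture 2% versus 4% they would have to act very differently between groups. With one kit and randomised batches, that is unlikely, provided collection and storage were comparable. Keeping both groups on every MiSeq run extends that protection, and the duplicates will check it. After denoising, V4 generally supports a genus assignment, and 2% represents hundreds of reads at ordinary depths.

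Finally we divide by all the other reads. Roseburia's share could halve with its numbers unchanged if everything else roughly doubled, and total bacterial load can vary that much. Our measurement is therefore a proportion, and a claim about cells per gram would need a load measurement.

We can claim that Roseburia's mean relative abundance in stool is about half as high in untreated Parkinson's patients as in matched controls, with no detected difference in Shannon diversity. Those findings are compatible, because one genus shifting by two percentage points barely moves that index. This is a sound association, though it does not establish causation, lower absolute numbers or reduced butyrate production.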